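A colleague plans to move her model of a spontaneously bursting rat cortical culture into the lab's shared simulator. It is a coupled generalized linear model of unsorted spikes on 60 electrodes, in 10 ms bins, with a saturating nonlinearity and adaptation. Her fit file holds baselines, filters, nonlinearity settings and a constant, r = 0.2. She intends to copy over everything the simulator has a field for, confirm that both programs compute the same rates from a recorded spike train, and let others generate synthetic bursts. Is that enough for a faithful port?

The plan leaves out the rule for drawing spike counts. Her r is the shape of a negative-binomial distribution, and a standard simulator draws Poisson counts. Her rate check would pass regardless, because it never feeds a sampled spike back into the model.

In a free run, every draw affects later rates. At mean count λ, negative-binomial variance is λ + λ²/r, while Poisson variance is λ. These nearly agree in quiet periods, but once λ exceeds r the first is more than double the second. In this kind of culture model, the extra noise destabilizes high activity and cuts bursts short. With her parameters and Poisson draws, users will get frequent, prolonged bursts. Refitting under Poisson to suit the simulator gives very sparse bursting instead.

The port should go as follows.

1. Add a negative-binomial sampler to the simulator. For each electrode and bin, draw a gamma variable with shape r and scale λ/r, then draw a Poisson count with that variable as its mean.
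2. Export the sampler and r with the fitted parameters. Keep r at 0.2, the value fixed before fitting.
3. Carry over the adaptation, bin width and saturating nonlinearity. An exponential version can track data one step ahead, but it largely fails to burst freely with either distribution.
4. Keep the rate check, since it catches copying errors.
5. Run the original and the port freely on their own spikes over several seeds. Using one burst detector, compare durations and intervals against the spread between seeds.
6. Tell users that the match to recordings is partial. Mean burst size, duration and interval run somewhat low, and closely paired bursts are missed.

Negative-binomial fitting and simulation reproduce recorded bursting better than either Poisson option, so she should release the port once the simulator can draw those counts.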